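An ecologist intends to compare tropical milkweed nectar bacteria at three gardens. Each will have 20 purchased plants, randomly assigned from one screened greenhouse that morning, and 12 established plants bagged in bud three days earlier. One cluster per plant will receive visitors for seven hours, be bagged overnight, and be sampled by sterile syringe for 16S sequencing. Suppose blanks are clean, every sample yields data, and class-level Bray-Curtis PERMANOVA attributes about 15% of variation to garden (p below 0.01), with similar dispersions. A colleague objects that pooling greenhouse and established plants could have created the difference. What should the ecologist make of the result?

Bray-Curtis dissimilarity measures how much two samples differ in composition, here the relative abundances of bacterial classes. PERMANOVA then asks whether samples from different gardens are more dissimilar than would be expected if garden labels were shuffled. For plant origin to masquerade as a garden effect, the gardens would need to contain different proportions of the two kinds of plant.

They do not. Each contributes 20 greenhouse plants and 12 established plants, and because every sample yields data, that balance survives into the analysis. The greenhouse plants also come from one source and are randomly assigned, so any bacteria they bring should be spread across gardens without systematic bias. Even if the two plant types carry very different communities, a general difference between them adds variation within every garden. That tends to lower the share attributed to garden and make an effect harder to detect.

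Established plants could carry bacteria characteristic of their own garden, and might contribute more of the signal than the newcomers do. That would still be a real difference among the gardens' nectar communities. Adding plant type and its interaction with garden to the model would describe how the effect is shared, but the overall comparison is valid as it stands.

The size of the effect is also convincing. With three groups and 96 plants, arbitrary labels would explain roughly 2% of the variation, well below the observed 15%. Similar dispersions support a shift in composition rather than a difference in spread, and clean blanks argue against reagent contamination.

The ecologist should conclude that nectar bacterial composition differs among these three gardens at the class level, with garden accounting for about 15% of the variation. Pooling the plants did not create that difference, although the result does not identify which feature of the gardens is responsible.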